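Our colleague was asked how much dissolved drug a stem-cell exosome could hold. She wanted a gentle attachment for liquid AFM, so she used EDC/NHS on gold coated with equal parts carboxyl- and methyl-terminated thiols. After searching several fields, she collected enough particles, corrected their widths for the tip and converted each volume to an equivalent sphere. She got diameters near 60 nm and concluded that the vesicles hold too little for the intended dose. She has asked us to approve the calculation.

The capacity estimate should wait, because the attachment may have produced those small sizes. Avoiding a polycation sounds gentle, but hydrophobic contact and direct amide bonds probably pull membranes flat. Such a surface can also yield about half the true diameter, which would understate volume roughly eightfold. Her sphere conversion cannot restore vesicles that burst or never bound, and having to hunt for particles is a warning of both.

She should repeat the measurement on freshly cleaved mica, incubated for 30 minutes each with 0.01% poly-L-lysine, 0.2% glutaraldehyde and exosomes in amine-free buffer. Every incubation ends with a PBS rinse, and imaging follows under PBS within a day. She can expect better coverage and taller particles.

From about 100 heights H and tip-corrected diameters D, she can obtain outer volumes as πD²H/6, then allow for membrane thickness. Support for this surface ranking is thin, so she should also have her stock sized by electron microscopy. We should base the dose on whichever preparation matches that distribution more closely.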